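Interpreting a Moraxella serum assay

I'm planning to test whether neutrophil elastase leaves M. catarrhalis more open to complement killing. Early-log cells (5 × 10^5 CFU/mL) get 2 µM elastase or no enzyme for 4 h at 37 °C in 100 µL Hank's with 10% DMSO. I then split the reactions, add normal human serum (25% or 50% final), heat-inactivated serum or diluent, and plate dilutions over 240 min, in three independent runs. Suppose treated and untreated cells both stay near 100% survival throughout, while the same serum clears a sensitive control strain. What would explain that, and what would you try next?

I start with about 50,000 bacteria per reaction and follow them through four hours with elastase. Some could die, stick to the tube or clump, as Moraxella readily does. If I define 100% at serum addition, those losses disappear from the result and I test only the survivors, so I need raw counts before and after digestion. Clumps could also hide partial killing at plating, since one survivor still makes a colony, but they are unlikely to hide extensive killing for 240 minutes.

Next the cells enter serum, bringing elastase and DMSO along. Elastase can cleave complement, but at most about 1.5 µM remains, against roughly 5–10 µM alpha-1-antitrypsin in 25% serum. It should be quenched quickly, leaving complement largely intact, although the bacteria can then replace cleaved proteins. DMSO could remain at up to 5–7.5% and dampen complement. I doubt it would abolish killing in 50% serum, and clearance of the sensitive strain in the same mixture would settle that.

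Finally, a colony is lost only if complement assembles a lethal pore. Most clinical M. catarrhalis isolates prevent this, notably through UspA proteins that recruit vitronectin and C4b-binding protein. My untreated cells already withstand active serum. Elastase could miss those defences, or trim them while leaving enough behind to protect the cell.

My likeliest reading is therefore a serum-resistant strain that elastase has not sensitised under these conditions. I would confirm enzyme activity in the Hank's and DMSO mixture with a peptide substrate, then blot pellets and supernatants for UspA cleavage and measure C3b and C5b-9 deposition. Alongside that, I would run a uspA2 mutant or another sensitive Moraxella through the entire protocol. If the enzyme is active and that control dies, I would accept the negative result for direct lysis and test opsonophagocytic killing next.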